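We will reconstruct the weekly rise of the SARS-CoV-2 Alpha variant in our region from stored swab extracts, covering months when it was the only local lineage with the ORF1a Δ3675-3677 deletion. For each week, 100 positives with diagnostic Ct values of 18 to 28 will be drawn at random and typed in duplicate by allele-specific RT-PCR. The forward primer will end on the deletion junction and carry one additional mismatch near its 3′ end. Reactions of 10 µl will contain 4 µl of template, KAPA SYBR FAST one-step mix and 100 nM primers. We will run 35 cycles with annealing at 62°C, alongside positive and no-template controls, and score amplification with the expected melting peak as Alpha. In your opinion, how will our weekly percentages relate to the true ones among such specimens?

An RNA molecule leaving the freezer may suffer some breakage during thawing and setup, but a short target in a purified extract usually survives, and Alpha is no more fragile than its competitors. Once copied, an Alpha template meets a primer with just one deliberate mismatch, which probably costs a few cycles. With diagnostic Ct values of 28 or lower, storage and mismatch together would have to cost about seven cycles, roughly a hundredfold, before calls were lost. Few well-stored specimens should fail.

An undeleted template has a different experience. During reverse transcription it is copied from the common reverse primer, while the forward primer, having the same sense as the genome, has little to bind. At 62°C, that primer finds its 3′ end unpaired at the junction and further loosened by the extra mismatch. Its low concentration adds stringency, and Taq cannot proofread the end away. Rare extension would produce essentially the Alpha melting peak, so the melt offers no protection here. However, even the strongest specimens have only about 17 cycles in which to break through, and most have considerably fewer. A junction with several clustered mismatches should generally hold that margin. Priming elsewhere would need a suitably placed second site and a coincidentally matching melt, which is unlikely.

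The weekly percentages should therefore track the true ones closely, with sampling uncertainty of about ten percentage points either way near 50% and less toward the extremes. Including a pre-Alpha extract near Ct 18 would confirm the specificity margin, which matters most in the earliest weeks.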